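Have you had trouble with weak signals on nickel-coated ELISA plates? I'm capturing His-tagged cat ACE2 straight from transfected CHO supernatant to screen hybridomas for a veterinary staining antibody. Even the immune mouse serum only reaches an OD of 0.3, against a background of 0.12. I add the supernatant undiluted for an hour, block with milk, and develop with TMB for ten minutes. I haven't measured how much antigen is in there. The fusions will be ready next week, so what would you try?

My best bet is that too little ACE2 is being captured. Transient supernatants can be dilute, and medium components compete for nickel or strip it. In order of likelihood, I'd address these:

- For poor capture, concentrate the supernatant tenfold, exchange it into PBS and bind overnight at 4°C. Check expression by anti-His Western blot against a known standard.
- Milk can interfere with nickel binding, so use 1% BSA for blocking and dilutions.
- Detection or serum titer may be weak. Use fresh anti-mouse HRP without azide, develop for 20 minutes and titrate the serum from 1:100.
- ACE2 is a carboxypeptidase, and the full human ectodomain can trim off its own C-terminal His tag in insect culture. Cat ACE2 in CHO may differ, but if your tag is C-terminal, also blot with anti-ACE2. Strong ACE2 with weak His signal suggests tag loss, in which case skip nickel and use the cell screen below.

One plate should separate the first three. Compare raw and exchanged supernatant with each blocker, probing with immune serum, preimmune serum and a cat-reactive ACE2 antibody if available. Include mock supernatant, and coat some ordinary wells with mouse IgG to test detection.

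Meanwhile, if the tag is intact, purify some ACE2 on nickel resin and coat high-binding plates at 1 to 2 µg/mL. That is what I'd screen with, and 100 µg covers five to ten plates. If your immunogen was His-tagged, counterscreen against an unrelated His-tagged protein.

If antigen is still short next week, screen on CHO cells expressing full-length cat ACE2 alongside untransfected cells. Test your hits this way regardless, using the fixation planned for your tissues, since ELISA positives often fail in staining.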